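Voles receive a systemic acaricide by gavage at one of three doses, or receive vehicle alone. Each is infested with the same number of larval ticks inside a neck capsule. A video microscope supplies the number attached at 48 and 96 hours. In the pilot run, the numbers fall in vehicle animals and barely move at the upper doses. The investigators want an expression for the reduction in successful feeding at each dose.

Each count arises from whichever larvae are attached and visible, whether alive or dead. Let R be all larvae that complete feeding, H those among them that were not both counted at 48 hours and gone by 96, L the other larvae lost from view, and N those newly seen at 96 hours. The decline is then

D = (R − H) + L − N.

Thus D equals R only if L happens to equal H + N. Microscopy misses many feeders, so H is substantial. On treated voles, R is small and corpses stay attached, so even a modest N erases the decline. Efficacy then appears complete despite survivors.

Since the counts cannot separate these terms, measure R directly. Cage each vole over water, let detached larvae leave the capsule, and collect replete ones twice daily from infestation until feeding ends. With mean recoveries C for controls and T for a dose, relative success is T / C, giving

Efficacy = 100 × (C − T) / C.

Repeat with molted nymphs after about eight weeks. Larvae on one vole share its drug exposure, so the vole is the replicate.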